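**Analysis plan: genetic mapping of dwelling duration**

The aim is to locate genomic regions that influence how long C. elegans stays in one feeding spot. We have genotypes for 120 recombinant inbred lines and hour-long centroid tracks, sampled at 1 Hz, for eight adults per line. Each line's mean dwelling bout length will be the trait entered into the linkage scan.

Bouts will come from a hidden Markov model with Student's t emissions (five degrees of freedom, scale matrix 0.6 times the covariance). Under Gaussian emissions, isolated outliers can split bouts despite log transformation, so we could end up mapping outlier frequency. Inputs will be speed and acceleration, each as asinh(value/noise), and a flag for reversals. Fitting will hold the covariance common to both states and the switching probability at Δt/τ, followed by one unconstrained pass. Because durations depend on τ, we will repeat the scan at 86,400 s and 300 s.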